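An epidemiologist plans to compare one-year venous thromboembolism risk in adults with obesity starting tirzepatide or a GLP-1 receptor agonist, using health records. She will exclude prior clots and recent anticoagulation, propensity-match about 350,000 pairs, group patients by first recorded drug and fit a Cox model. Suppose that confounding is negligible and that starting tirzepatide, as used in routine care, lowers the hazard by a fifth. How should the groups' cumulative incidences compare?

The main thing to consider is that many patients will stop or switch drugs within the year while still being counted in their original group. That could make the comparison substantially understate the effect of continuous treatment. If the benefit operated only during use and patients spent half the year off treatment, for example, roughly half of it might disappear. However, your assumed reduction is the effect of starting tirzepatide as used in routine care, which already includes stopping and switching. Grouping by first drug estimates exactly that effect, so there is no further dilution to apply. Censoring people when they stop would answer a different question and could introduce selection bias.

A second consideration is that a hazard ratio is not automatically a risk ratio. The two diverge when events are common, or when competing deaths remove appreciably different fractions of the groups. Here, with prior clots and recent anticoagulation excluded, one-year risk is probably a few per thousand, and mortality should also be low. Even at a comparator risk of 1%, a hazard ratio of 0.80 gives a risk ratio of about 0.801. Tirzepatide is newer, so its users may have shorter follow-up, but estimating incidence from survival curves handles that administrative censoring.

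You should therefore expect the tirzepatide group's one-year cumulative incidence to be about four fifths of the GLP-1 receptor agonist group's, with a Cox hazard ratio near 0.80. As a rough illustration, a comparator risk of 0.50% would correspond to 0.40% with tirzepatide, or one fewer clot per thousand people starting treatment. With complete follow-up of 350,000 per group, that would be about 1,750 versus 1,400 events, a small absolute difference that this cohort should readily detect.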